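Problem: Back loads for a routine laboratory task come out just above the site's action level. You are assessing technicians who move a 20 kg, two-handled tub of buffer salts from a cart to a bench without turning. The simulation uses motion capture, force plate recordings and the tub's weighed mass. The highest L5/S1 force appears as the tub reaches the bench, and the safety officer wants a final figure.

Measure the hand forces before releasing that figure. Fit six-axis load cells to both handles and repeat the task on the force plates. Use markers on the tub to express forces, moments and application points in laboratory coordinates. Apply these over the whole cycle and remove the tub's mass from the simulation.

The likely fault is that a mass-based model keeps the full load on the hands while the bench is already taking it. Pickup has the same weakness. Peaks in the first and last quarters of handling may thus be overstated by up to around 25% and lie too near the transfers.

While waiting for the handles, plot the vertical pelvis residual, which is the force the software invents to maintain balance. Distrust loads wherever it spikes, particularly beyond 5% of peak net external force, even when its root-mean-square value passes. Describe the present peak as unverified and more likely high than low. Do not scale it down or replace it with a mid-lift value. Reports from different laboratories disagree, so compare measured and modelled results for your own task.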